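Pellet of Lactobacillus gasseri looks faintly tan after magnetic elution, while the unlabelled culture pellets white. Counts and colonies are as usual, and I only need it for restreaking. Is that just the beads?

Yes, almost certainly. Magnetic beads contain brown iron oxide, and they stay attached to the cells when you elute by removing the magnet, so even a small amount tints a white pellet tan. With normal counts and colonies, there's nothing to fix.

Go ahead and restreak as usual. You don't need to remove the beads, as they get left behind and diluted out as the cells divide.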